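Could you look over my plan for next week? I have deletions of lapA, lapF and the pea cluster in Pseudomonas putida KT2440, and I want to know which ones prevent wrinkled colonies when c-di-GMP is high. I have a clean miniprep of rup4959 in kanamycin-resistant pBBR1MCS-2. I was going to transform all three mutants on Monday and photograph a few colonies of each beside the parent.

Use that miniprep to make an E. coli donor, then deliver the plasmid by triparental mating. There is a report of rup4959 pBBR1 constructs rearranging after electroporation but remaining intact after conjugation. A damaged construct may survive kanamycin selection and pass colony PCR without making active cyclase. Your lapF deletion, for instance, could then look essential for wrinkling whether it is or not.

**Build the strains.** Start overnight cultures with the appropriate antibiotics, keeping KT2440 and its mutants at 30°C and the donor and a pRK600 helper at 37°C. Set up empty-vector crosses alongside. Combine about 0.75 mL each of recipient, donor and helper, spin down, rinse, and take up in 50 µL LB. Leave this overnight at 30°C on a 0.45 µm filter laid on antibiotic-free LB agar.

**Select them.** Suspend the growth in 10 mL M9 buffer and spread serial dilutions on LB containing kanamycin at 25 µg/mL and nitrofurantoin at 100 µg/mL. Do not substitute chloramphenicol to remove E. coli, since pRK600 confers resistance. Each parent plated separately should fail to grow.

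**Score widely.** A few colonies can miss a second morphology, so streak 50 or more per strain on selective LB. Wrinkles appear late, so allow 48 hours at 30°C and use a stereomicroscope. Write down the proportions and save each type.

**Challenge every smooth result.** Extract the plasmid and compare its restriction pattern with your miniprep. Passage the strain without kanamycin, identify sensitive colonies, and verify by extraction that the plasmid is gone. Cross it in again and examine 50 more exconjugants. Uniform wrinkling implicates the previous plasmid. Continued smoothness implicates the chromosome, and complementation will test whether your deletion is responsible.

The rearrangement warning comes from a single laboratory and has no reported frequency. Your digests will help show whether it affects your clones.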